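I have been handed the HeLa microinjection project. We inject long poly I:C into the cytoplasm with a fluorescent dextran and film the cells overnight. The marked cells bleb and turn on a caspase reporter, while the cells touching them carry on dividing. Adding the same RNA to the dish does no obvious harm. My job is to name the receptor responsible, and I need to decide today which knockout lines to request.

My instinct is to request only cytosolic sensor knockouts, but healthy neighbours tell me nothing about endosomes inside an injected cell. Harmless external RNA settles little either, because TLR3–TRIF signalling barely kills until PKR halts translation and depletes cFLIP, the short-lived caspase 8 inhibitor. I therefore need wild-type, PKR, TRIF and double knockout cells, followed from 3 to 24 hours. If the pathways cooperate, TRIF loss should protect partly and double loss fully. I will also inject after blocking endosomal acidification with 20 µM chloroquine for six hours, checking that stress granules still form.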